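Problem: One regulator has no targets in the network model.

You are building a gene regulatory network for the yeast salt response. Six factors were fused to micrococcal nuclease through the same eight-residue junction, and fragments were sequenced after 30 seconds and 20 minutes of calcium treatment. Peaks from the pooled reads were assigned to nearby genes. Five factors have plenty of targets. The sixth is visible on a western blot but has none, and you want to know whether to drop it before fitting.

Keep it, and mark its targets as unknown. A linker that short can abolish cleavage, probably when the tagged end sits too far from DNA. Fitting now could turn a construct failure into a biological conclusion.

Rebuild the shared cassette with about 33 mostly hydrophilic residues between factor and nuclease, using eight vector residues, 3×FLAG and a few joining residues. Run the old and new fusions together and compare cutting at known sites with random regions. This check matters because the reach explanation is unproven. If the model also needs binding direction, tag the terminus nearest DNA, since a shorter linker need not reveal it.

Then redo the targets for all six factors from the 30-second reads alone. Multiply counts by genome size divided by mapped fragments, and subtract an equally scaled free nuclear nuclease control.

Late peaks with poor motifs may be nonspecific cuts near true sites, even after subtraction, and could connect a factor to the wrong neighboring gene. Admit them to the network only with independent support, such as chromatin immunoprecipitation.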